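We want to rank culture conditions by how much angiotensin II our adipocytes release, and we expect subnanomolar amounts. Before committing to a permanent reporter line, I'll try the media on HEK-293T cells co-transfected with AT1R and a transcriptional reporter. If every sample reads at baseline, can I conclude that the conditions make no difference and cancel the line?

You would be mistaking an insensitive assay for an absence of differences. Transiently co-transfected, this sensor misses subnanomolar angiotensin II, and its EC50 is over a hundred times that of a selected pool with integrated AT1R. Rebalancing the plasmids is not a dependable fix.

Put the receptor into the genome first, using Sleeping Beauty and about ten days of antibiotic selection. The reporter can still be transfected for each assay. Measure a complete standard curve in the pool, check its response across your expected concentrations, and then test the adipocyte media on those cells.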